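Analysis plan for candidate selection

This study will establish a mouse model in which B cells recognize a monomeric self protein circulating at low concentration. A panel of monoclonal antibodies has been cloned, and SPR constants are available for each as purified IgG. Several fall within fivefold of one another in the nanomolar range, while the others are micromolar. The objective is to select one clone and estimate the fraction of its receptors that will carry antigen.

SPR will serve only to set aside the micromolar candidates, because limited evidence indicates that close soluble affinities can misorder membrane receptors, even at equal density. Remaining clones will be expressed on B cells and analyzed within a common Fab-defined surface immunoglobulin gate. The primary endpoint will be background-corrected antigen signal at physiological concentration, divided by that at saturation, following standardized washes. The supporting endpoint will be half-life, 0.693/koff, from an exponential fit to labeled antigen loss under excess competitor. These cellular measurements will determine selection and the occupancy estimate, overriding SPR wherever they conflict.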